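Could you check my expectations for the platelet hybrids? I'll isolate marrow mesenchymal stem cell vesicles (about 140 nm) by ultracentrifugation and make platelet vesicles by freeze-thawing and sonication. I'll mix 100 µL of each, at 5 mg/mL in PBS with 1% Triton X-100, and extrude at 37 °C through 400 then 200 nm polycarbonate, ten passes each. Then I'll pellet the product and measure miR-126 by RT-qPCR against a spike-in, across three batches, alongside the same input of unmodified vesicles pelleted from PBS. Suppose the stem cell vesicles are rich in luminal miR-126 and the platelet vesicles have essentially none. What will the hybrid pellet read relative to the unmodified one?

The 1% Triton X-100 is what stops me. That's roughly 60 times its critical micelle concentration, and well above the 0.1% commonly used to lyse extracellular vesicles. Could your material soak it up? You have about 2 mg of detergent against 1 mg of vesicles, probably measured as protein, so I'd expect enough to dissolve most of the membrane, especially at 37 °C.

Extrusion itself can spill some cargo as membranes reseal, but that hardly matters here, because most vesicles will have opened before reaching the filter. Their miR-126, whether free or protein-bound, will largely stay in the supernatant or be degraded. Diluting for the spin might let some membranes reform, but they would recapture very little.

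So the hybrid pellet should read far below the unmodified one, plausibly tenfold lower or more, with a remnant in detergent-resistant material. The spike-in won't correct for that loss.

I'd leave out the Triton and extrude in PBS alone. Then compare pellet and supernatant, with RNase treatment with and without detergent, to see how much miR-126 stays enclosed.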